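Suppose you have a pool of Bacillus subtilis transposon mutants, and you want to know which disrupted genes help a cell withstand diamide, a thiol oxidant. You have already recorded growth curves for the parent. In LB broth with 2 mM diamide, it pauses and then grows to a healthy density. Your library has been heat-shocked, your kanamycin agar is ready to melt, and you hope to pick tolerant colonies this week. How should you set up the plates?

Most people would pour them at 2 mM, and they would probably get no colonies. Diamide can prevent colony formation far below the dose that merely delays a culture. The likely reason is that it is consumed by reacting with thiols. A crowd of cells clears it from broth, but around a lone cell on agar, diffusion keeps replacing it. Heat shock and antibiotic may contribute too, and their effects have not been separated.

So calibrate on agar, around one tenth of your broth dose. Pour fresh plates at 0, 50, 100, 200, 300 and 400 µM. Use the screen's own pretreatment, antibiotic and inoculum, and incubate at 37 °C. Choose the dose that gives discrete colonies without satellites at 40 hours.

Expect something near 200 µM, with little room either side. Half as much can admit poorly tolerant satellites, and twice as much can stop everything. If only the control grows, go lower, because waiting longer invites spontaneous mutants. Finally, retest every pick against the parent in broth, since most will prove ordinary.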